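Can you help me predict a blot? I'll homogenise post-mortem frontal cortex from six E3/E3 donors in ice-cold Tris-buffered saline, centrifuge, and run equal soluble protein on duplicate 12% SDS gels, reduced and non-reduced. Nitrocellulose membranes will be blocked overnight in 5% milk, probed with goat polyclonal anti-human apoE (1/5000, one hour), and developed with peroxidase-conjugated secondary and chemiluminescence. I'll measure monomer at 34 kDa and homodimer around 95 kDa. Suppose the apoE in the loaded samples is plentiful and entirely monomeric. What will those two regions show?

I'll start from what goes into the wells. ApoE3 has one cysteine and can form a disulphide-linked dimer, but here the loaded protein is entirely monomeric. Once it is coated with SDS and migrating, I wouldn't expect appreciable dimer to form. With only one cysteine it also has no internal disulphide, so reduction should barely change its mobility.

Could the polyclonal antibody recognise something else near 95 kDa? That is possible in a brain extract, but it would need a reasonably abundant soluble protein of just that size, binding well enough to show after milk blocking and an hour at 1/5000. Nothing here points to one, and plentiful apoE should allow a short exposure. To pass for the dimer, the band would also have to vanish on reduction, whereas most cross-reacting proteins would appear on both gels. I consider a convincing false dimer unlikely.

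I also wonder about the secondary, because anti-goat antibodies can recognise bovine IgG in milk, and sometimes human IgG from residual blood. The milk would give diffuse background across the membrane, rather than a discrete band. Human IgG would run mainly near 150 kDa unreduced, and near 50 and 25 kDa reduced, outside the two measured regions. Neither should obscure a strong apoE signal, though a cross-adsorbed secondary would help if the background is high.

So I predict a strong band at about 34 kDa in all six donors, of similar intensity on the reduced and non-reduced blots, perhaps slightly broadened or doubled by sialylation. The region around 95 kDa should show only background on both, with no band that disappears on reduction.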